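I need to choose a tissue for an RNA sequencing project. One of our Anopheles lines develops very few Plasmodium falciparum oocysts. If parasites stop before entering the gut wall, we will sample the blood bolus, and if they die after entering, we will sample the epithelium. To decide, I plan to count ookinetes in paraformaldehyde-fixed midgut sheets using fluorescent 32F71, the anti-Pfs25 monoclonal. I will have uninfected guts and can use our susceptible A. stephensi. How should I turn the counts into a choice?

Most people would first stain the sheets and choose the bolus if they saw nothing. That could send your sequencing budget to the wrong tissue, because 32F71 does not reveal ookinetes in paraformaldehyde-fixed sheets. Even heavily infected guts appear empty, just like uninfected controls. The finding rests on one protocol using FITC-labelled antibody and strain 3D7A, and its cause is unsettled, so include a test of your own preparation.

1. Feed your line and the susceptible A. stephensi from the same culture. Your line cannot be the positive control, since it may truly have no invasion.
2. At 24–32 hours, take infected A. stephensi and uninfected guts through your exact sheet protocol. Keep some infected mosquitoes for day 10 oocyst counts.
3. Trust the stain if it shows ookinetes within the epithelium and the uninfected guts are clear. Blank sheets from a cohort with many oocysts mean detection failed. If oocysts are absent too, repeat the feed. You could try another antibody or fixation, but neither is a proven fix and each needs this test.
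4. Get the deciding data from blood-fed guts of both lines, collected at several times between 24 and 48 hours. Cut each completely into 2 µm sections, stain with Giemsa and read all sections at 400× and 1000×. Follow parasites between sections so none is counted twice, and tally entered and unentered ookinetes separately.
5. To confirm that ookinetes form, air-dry gut homogenate on coated slides, fix for 2 minutes in ice-cold acetone, dry again and apply 32F71. This works but loses position.
6. To follow survival, stain unfixed whole guts with FITC-32F71 at 56–62 hours. The early oocysts seen on the outer surface do not validate the sheet stain.

Choose the bolus if sections show parasites stalled there while A. stephensi is invaded. Choose the epithelium if they enter it well but yield few oocysts.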